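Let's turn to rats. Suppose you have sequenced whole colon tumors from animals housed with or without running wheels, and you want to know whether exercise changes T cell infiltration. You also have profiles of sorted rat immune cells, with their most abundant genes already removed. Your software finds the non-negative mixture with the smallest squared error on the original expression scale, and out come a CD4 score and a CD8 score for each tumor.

A gene can be modestly expressed in purified immune cells and enormously expressed in a tumor. Cleaning up the references will never find it. Now, what does your software do with that gene? Ten times the miss means a hundred times the penalty, so it works very hard to fit it. CD4 and CD8 look alike, and the cheap solution is to hand their common signal to whichever matches that gene better. You get a seesaw that looks like immunology.

So correlate the two scores across tumors. At a Pearson r of -0.3 or lower, ask every tumor for its highest signature gene. Collect the answers, strike all of them from every tumor and the reference, and fit again. Keep going until r rises above -0.3, and only then compare your exercise groups. Merge the subsets if you can't get there with distinguishing markers intact.

Remember, you chose where to stop, so the last correlation proves nothing. Report it alongside the first, with the genes you dropped. This is a heuristic without demonstrated gains against cell counts, so stain some sections. If they show the seesaw too, keep it.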